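O4 staining alone does not show oligodendroglial conversion

In adult rat adipose stromal cells, inducible Sox10 alone produces proliferating, O4-positive cells, unlike a vector-only control. These cells stay flat, unbranched and vacuolated, and only a few express myelin-associated glycoprotein (MAG). Sox10 plus Olig2 also gives O4, with only sporadic branched, MAG-positive cells. Reading O4 as conversion would therefore pass incomplete cocktails.

The Sox10 transgene is enough to switch on O4. Adding both Olig2 and Zfp536 gives many small, branched, MAG-positive cells and strongly induces Mbp, Mag and Mog. MAG is absent from the starting cells and likely marks conversion, although it could instead reflect strong transgene activity. Even three-factor cultures lose their phenotype when the inducer, doxycycline, is withdrawn.

By default, judge Sox10-containing cocktails by counting small, branched, MAG-positive cells, with O4 as support. This is workable, though not known to rank cocktails better than O4 counts. Include vector-only and Sox10-only wells. Mbp and Mog qPCR also singles out the three-factor cocktail, although the starting cells express a little of both. Merely detecting CNPase or endogenous Olig2 cannot confirm a hit, because the starting cells express the first and Sox10 alone induces the second.

A workable medium is Neurobasal plus B27 with 1 μg/ml doxycycline, 20 ng/ml EGF, 20 ng/ml bFGF, 10 ng/ml PDGF-AA and 10 ng/ml d-biotin. Wait at least three to four weeks before scoring. With all three factors, only a few separate branched cells are present by then, and colonies are prominent by six weeks.

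O4 does not always run ahead of shape: with all three factors, it follows the shape change. Nor does MAG suit every cell type, since rat neural-derived precursors are mostly O4-positive with very little Mag mRNA. In human or other starting cells, these markers and timings are unproven, and the three-factor cocktail itself may not work, so run the following check before screening.

Grow vector-only, Sox10-only and three-factor wells for six weeks, then stain for MAG and count branched, positive cells. If these are largely confined to the three-factor wells, rank by MAG plus shape and confirm your best hits by axon ensheathment, keeping doxycycline present. Otherwise, reject no cocktail yet, since either the marker or the conversion could have failed. Verify transduction, culture for longer if all wells are negative, and try ranking by Mbp and Mog qPCR against Sox10 alone.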